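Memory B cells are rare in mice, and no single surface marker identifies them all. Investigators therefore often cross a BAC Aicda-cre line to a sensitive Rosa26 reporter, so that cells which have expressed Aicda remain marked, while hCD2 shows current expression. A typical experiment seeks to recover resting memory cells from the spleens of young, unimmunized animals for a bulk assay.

Most marked, hCD2-negative mature cells in such animals may be naive, because Cre can act during B-cell development. Gating out transitional cells leaves their marked descendants. The extent differs among laboratories, so measure it in each mouse by dividing the labeled fraction of transitional T2 cells by that of mature non-germinal-center cells. Given steady labeling and equal survival, this approximates the developmental share. Then require independent evidence of memory, preferably a switched isotype. Accept that some true memory cells will be lost, and pool animals if the yield is too small.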